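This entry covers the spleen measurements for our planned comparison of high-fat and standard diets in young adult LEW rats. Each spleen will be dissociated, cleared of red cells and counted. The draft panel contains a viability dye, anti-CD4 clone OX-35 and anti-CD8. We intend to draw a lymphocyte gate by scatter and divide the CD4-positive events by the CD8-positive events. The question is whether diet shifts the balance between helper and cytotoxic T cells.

1. **Add CD3 or TCR to every sample.** This matters more than any other step. The majority of marginal zone (MZ) B cells in LEW spleen have CD4 on their surface, and close to half match CD4 T cells in brightness. The draft panel would count them as helper cells and inflate the ratio. A change in MZ numbers could then pass for a change in T-cell balance.

2. **Run a setup tube on a spare spleen.** Stain unseparated cells for CD4, CD45RA, HIS57 and TCR, and prepare a matching tube with an isotype control in place of anti-CD4. Look at CD4 on single CD45RA-positive, HIS57-positive cells. This shows where MZ cells fall with our reagents. Do not define them by high CD1d alone, as macrophages and dendritic cells are just as bright.

3. **Gate live, single lymphocytes.** Excluding doublets removes pairs of attached cells that would otherwise appear to share markers. It will not remove the MZ signal, which belongs to the B cells themselves.

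4. **Select CD3-positive or TCR-positive cells before plotting CD4 against CD8.** Raising the CD4 threshold is no substitute, because the bright B cells overlap the T cells. Borrowing a C57BL/6 mouse template does not help either, since MZ cells in those mice lack CD4.

5. **Calculate the ratio inside the T-cell gate.** Divide the number of CD4-positive, CD8-negative T cells by the number of CD8-positive, CD4-negative T cells. Both terms now count the cells we mean to compare.

6. **Calculate absolute numbers as well.** Multiply each subset's fraction of all live single cells by the viable cell count for that spleen. This reveals which subset accounts for any shift.

Apply the same gates to both diet groups, and report one ratio per rat from the T-cell gate.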